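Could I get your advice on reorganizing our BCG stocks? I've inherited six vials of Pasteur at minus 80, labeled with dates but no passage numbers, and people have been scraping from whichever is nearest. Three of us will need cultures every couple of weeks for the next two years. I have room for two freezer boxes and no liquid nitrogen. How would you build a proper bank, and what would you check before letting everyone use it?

I'd build a master and a working bank from a single source, with every working vial thawed once and discarded. Get documented Pasteur from a culture collection if you can, since testing won't recover the passage history. Otherwise, use the oldest vial that looks least disturbed and set the other five aside.

Streak it on 7H10 or 7H11 with OADC and allow three to four weeks. Pool several typical rough colonies, to avoid banking one odd variant, and expand in 7H9 with 10% ADC, 0.2% glycerol and 0.05% Tween 80. At an OD600 of 0.6 to 0.8, freeze 12 masters in 15% glycerol, then expand one for the working lot. Minus 80 is fine for two years.

Three people starting fortnightly will need about 156 vials, so 180 aliquots of 0.5 mL plus the masters will fit in two 100-place boxes. With smaller boxes, make 90 now and replenish from a master next year.

Before release, thaw three working vials and check viable counts, growth rate and acid-fast staining, plus purity on blood and Sabouraud agar. Confirm BCG by RD1 deletion PCR, or sequence the genome if using the inherited stock, which also confirms the substrain.

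Keep a sign-out sheet, limit cultures to two or three passages, and ask a neighboring lab to hold two masters in case your freezer fails.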